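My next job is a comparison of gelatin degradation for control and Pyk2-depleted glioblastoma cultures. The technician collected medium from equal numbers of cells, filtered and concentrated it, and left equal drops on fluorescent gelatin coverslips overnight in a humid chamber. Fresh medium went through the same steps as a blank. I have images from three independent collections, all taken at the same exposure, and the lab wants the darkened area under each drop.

Can I take lost fluorescence to mean digestion here? The case that would worry me is Pyk2-depleted cells growing directly on the coating. They can grip it, fold it and pull it off the glass, leaving holes that a threshold adds to the digested area. Because that may happen in only one group, it can conceal an inhibition, and the tears have to be scored apart.

These coverslips received only filtered medium, however. No cells were on the gelatin, so a change in adhesion or contractility had no way to act on it. I have no reason to add a separate round of scoring for cell traction.

I will use the blanks to establish what intact coating looks like, pick one cutoff that separates it from clearly digested areas, and apply that cutoff to every image. I will calculate the dark fraction within an equal-sized region under each drop and compare the groups, treating each collection as a replicate. My write-up will describe the result as gelatin-degrading activity released into the medium.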